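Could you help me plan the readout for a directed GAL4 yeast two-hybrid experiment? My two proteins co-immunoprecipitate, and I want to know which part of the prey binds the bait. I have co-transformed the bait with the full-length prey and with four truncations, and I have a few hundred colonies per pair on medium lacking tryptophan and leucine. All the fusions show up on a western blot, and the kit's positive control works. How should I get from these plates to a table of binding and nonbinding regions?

The usual approach is to streak about six colonies per pair, which can easily miss a real interaction. Some true partners activate the reporters in only about 5–20% of co-transformants. If a fraction p responds, all n colonies fail with probability (1 − p)^n, so six colonies miss a 5% responder about three times in four. Your blot and kit control cannot reveal this. Pooling hides the fraction, and demanding consistent growth discards real positives.

Test 50–100 colonies individually per pair instead.

1. Measure the responding fraction for the full-length pair first, and use it to size the truncation tests. A 95% chance of seeing at least one responder requires n ≥ ln(0.05)/ln(1 − p), which is 59 at p = 0.05. Use 100 wherever a negative will define a boundary.
2. Patch each colony lightly onto gridded medium lacking tryptophan, leucine, histidine and adenine and containing X-α-Gal. Patch it also onto medium lacking only tryptophan and leucine to check viability.
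3. Treat equal numbers of both empty-vector controls identically, because rare positives need a background rate.
4. Score everything on the same day, after three to five days. Report patches that both grow and turn blue over viable colonies tested.
5. Compare each pair with its controls by Fisher's exact test, adding colonies if the count is borderline.
6. Call an interaction if the excess recurs in an independent transformation, even when most colonies fail. Confirm infrequent positives by a pull-down.
7. Enter zero positives as "not detected", with a 95% upper bound of roughly 3/n.

Do not read the fractions as affinities. The low percentages come from one protein pair and its fragments in one vector system, so nobody knows how common they are. Your full-length count will show whether your pair behaves this way.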